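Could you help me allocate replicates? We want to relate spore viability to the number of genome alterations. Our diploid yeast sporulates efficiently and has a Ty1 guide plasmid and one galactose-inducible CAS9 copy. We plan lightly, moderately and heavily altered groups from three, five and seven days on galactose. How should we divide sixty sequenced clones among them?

Poor sporulation would be most people's concern, but your starting strain is fine there.

Your design treats time under a burden as dose, although growth favours cells that stop receiving that dose. In bacteria, earlier repression of a feeding gene can actually weaken its effect, possibly because the least repressed cells multiply most.

Your survivors will mostly have lost CAS9, so the groups will probably be alike, and you could wrongly decide that alterations don't affect fertility. They won't be undamaged, since cutting probably drives that loss. Expect about three alterations each, as after a short pulse, at only about 0.1% survival.

Take all sixty from independent pulses of two to four hours, followed by glucose. Remove the guide plasmid, keep any clones lacking CAS9, and relate spore viability to each clone's sequenced alteration count.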